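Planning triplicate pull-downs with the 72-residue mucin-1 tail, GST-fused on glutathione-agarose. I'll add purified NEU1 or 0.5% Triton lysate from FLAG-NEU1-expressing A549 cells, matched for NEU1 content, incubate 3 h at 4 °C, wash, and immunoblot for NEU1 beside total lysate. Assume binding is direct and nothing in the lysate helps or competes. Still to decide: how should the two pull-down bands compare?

A GST pull-down works best with a soluble prey and a bait that keeps its binding site when fused and immobilized. Your bait suits that well. The mucin-1 tail is short, largely disordered and naturally tethered at one end, and it doesn't need the glycosylation that the ectodomain carries. It is also identical in both arms, so any limitation applies equally.

NEU1 is the less typical partner. It normally associates with protective protein/cathepsin A and can aggregate when isolated, whereas the method assumes that equal amounts of prey mean equal amounts available to bind. A substantial aggregated fraction could weaken the purified band, or strengthen it by pelleting with the beads. However, you have stipulated that the lysate gives no help, and nothing suggests that your preparation is damaged. Cathepsin A's role in catalytic activity doesn't imply that it is needed for binding. Use the same buffer with 0.5% Triton in both arms, and match NEU1 after a clearing spin.

NEU1 could also stick to the agarose or to GST, which at about 26 kDa is three times the size of the tail. Size alone doesn't make GST sticky, though, and background would have to approach the specific signal to change the comparison. That is unlikely with soluble prey and detergent washes, and GST-only beads with each input will show how much there is.

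With direct binding, matched NEU1 concentration and the same amount of bait, you should expect two bands of about equal intensity, both above the GST-only background. NEU1 makes up a much smaller share of the protein in the lysate, but binding depends on its concentration, not its purity. Probe both with the same anti-NEU1 antibody, allowing for a small mobility difference if the tags or glycosylation differ.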